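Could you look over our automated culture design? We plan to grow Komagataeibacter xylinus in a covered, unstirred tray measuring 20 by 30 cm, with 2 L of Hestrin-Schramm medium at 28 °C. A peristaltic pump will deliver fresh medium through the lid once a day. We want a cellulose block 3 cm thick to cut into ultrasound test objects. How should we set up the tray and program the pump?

Add a support before you program anything. Even a daily dose just 1 mm deep submerges a floating pellicle, so your present design would make a pile of unbonded sheets. Mesh stops the first pellicle from sinking, and the same doses then build one cohesive block.

1. Cut a panel of stainless steel mesh with 1 mm openings. Cellulose grows into this size yet releases fairly easily. It doesn't attach to 0.18 mm mesh, and it grips 2 mm mesh so tightly that harvesting wastes more.
2. Sterilise the panel and secure it at the meniscus of the inoculated medium, before any film appears. It stays at that height for the whole run.
3. Keep the pump off until a pellicle has formed in the mesh.
4. Deliver 0.1 mL per square centimetre daily. For your 600 square centimetres, set the pump to 60 mL.

Expect a little less than 1 mm of growth a day. Leave about 5 cm of headspace, book roughly five weeks of feeding, and peel the block off when it reaches 3 cm.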